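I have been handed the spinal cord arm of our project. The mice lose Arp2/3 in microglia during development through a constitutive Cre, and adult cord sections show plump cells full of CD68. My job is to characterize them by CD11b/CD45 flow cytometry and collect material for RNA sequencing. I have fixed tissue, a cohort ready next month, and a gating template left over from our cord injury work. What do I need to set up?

I should keep the full CD11b range in view and look for the mutant cells in the CD45-low band. The injury template assumes that reactive cells brighten, but brain microglia that develop without Arp2/3 can stay CD45-low while a subset loses much of its CD11b. That comes from a single model, so in cord I must treat it as a possibility to test.

My sketch will therefore show one population near controls and a possible second well below it on CD11b. Plump cells and CD68 give me no grounds to add a CD45 rise, although I will measure whether a small one occurs.

At the cytometer I will take live CD45-positive singlets and remove anything bearing CD3, CD19, Ly6C or Ly6G. I need a tube with every stain except CD11b to locate background before I draw thresholds. Could P2RY12 or TMEM119 define the cells instead? No, those may drop too.

If I see two groups, each gets a gate inside the CD45-low band. For each animal I will record low/(low + high), plus both markers' intensities in each gate, since an overall median would blur them together.

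Bulk RNA then means two collection tubes. If we choose single-cell sequencing, I will collect everything CD45-positive and label cells later. In brain, the cells low in Itgam, the CD11b gene, have high Apoe and Ms4a7 and especially weak homeostatic expression, so I cannot afford to discard their counterparts. Their origin would need fate mapping.

Finally, dissociation could mislead me, so I will co-stain the fixed cord. I will check IBA1 against nuclear PU.1 in mutants and controls, then score CD11b within IBA1-positive cells, or within parenchymal PU.1-positive cells if IBA1 is unreliable. Choosing cells by CD11b would hide its loss. Sections and flow differ in sensitivity, so their percentages may disagree. I must request Cre-only animals today.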